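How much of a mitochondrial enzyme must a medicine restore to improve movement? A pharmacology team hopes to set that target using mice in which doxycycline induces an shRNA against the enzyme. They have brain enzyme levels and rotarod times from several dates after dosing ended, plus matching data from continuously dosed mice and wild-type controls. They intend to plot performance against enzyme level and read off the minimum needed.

Write performance as Y = f(P) − D × h(P), where P is enzyme level, D is 1 on doxycycline and 0 off it, and h is harm from the drug's inhibition of mitochondrial translation.

Withdrawal raises P from P₀ to P₁, giving a gain of f(P₁) − f(P₀) + h(P₀). Subtracting the wild-type response removes only h(normal), which may be far smaller than h(P₀). The leftover drug relief gets credited to a small rise in enzyme, setting the target too low.

Holding D at 1 makes any gain a consequence of changing P. Therefore, keep doxycycline unchanged and randomize impaired mice to empty AAV or graded doses of an shRNA-resistant cDNA vector, reaching near-normal expression without cardiac overload. Follow performance for about twelve weeks, then plot each group's gain over empty vector against its measured enzyme level. Keep withdrawal as a comparison, where recovery before the enzyme rises suggests drug relief.

Whether h really grows with deficiency is unsettled, with mixed findings across labs. Check by giving doxycycline to mice depleted another way before applying this target to drug-free animals.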